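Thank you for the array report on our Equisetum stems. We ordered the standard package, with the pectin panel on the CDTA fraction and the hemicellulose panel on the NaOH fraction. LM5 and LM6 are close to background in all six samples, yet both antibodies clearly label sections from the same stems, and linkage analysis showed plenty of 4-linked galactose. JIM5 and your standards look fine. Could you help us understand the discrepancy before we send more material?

The likeliest explanation is that your galactan and arabinan are in the NaOH fraction, which the standard package doesn't probe with LM5 or LM6. In horsetails, CDTA releases calcium-bound homogalacturonan, hence the good JIM5 signal, whereas the rhamnogalacturonan I carrying these side chains seems to be held more firmly and to come out mainly in alkali. The low values therefore only show that little was detected in the CDTA extract, and they don't contradict your sections or linkage data.

Please hold off sending more material. The quickest test is for us to probe the NaOH fractions of all six samples with LM5 and LM6, provided enough extract or spare prints remain. Both epitopes survive alkali, so a clear signal would settle it. I'd include INRA-RU1 or RU2 to locate the backbone, and both JIM5 and LM19 for any homogalacturonan that CDTA left behind. JIM5 can still bind after alkali has stripped methyl esters, while LM19 prefers the unesterified form and will show whether JIM5 is missing some.

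If that fraction is also negative, the next possibility is that the polymers remain with the cellulose in the final pellet. Digesting it with a purified cellulase and probing the digest would test this, as would labelling the washed residue directly. Should those be inconclusive, TFA hydrolysis and sugar analysis of both extracts and the residue will show where the galactose and arabinose went, independently of antibodies.

Less likely, the chains were extracted but bound poorly to nitrocellulose, as small, neutral fragments can. Galactose-rich extracts with no LM5 signal would point that way, and a competitive ELISA would detect the epitope in solution.

Could you tell us whether your linkage analysis used whole wall material, and whether the labelling was confined to particular tissues? An epitope restricted to a few cell types can be bright in sections yet dilute in milled stem, although your abundant 4-linked galactose makes that unlikely for LM5.

If more material is needed, about 10 mg of alcohol-insoluble residue per sample should do, ideally from the batch used for linkage analysis. For future orders, request the pectin panel on both fractions.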